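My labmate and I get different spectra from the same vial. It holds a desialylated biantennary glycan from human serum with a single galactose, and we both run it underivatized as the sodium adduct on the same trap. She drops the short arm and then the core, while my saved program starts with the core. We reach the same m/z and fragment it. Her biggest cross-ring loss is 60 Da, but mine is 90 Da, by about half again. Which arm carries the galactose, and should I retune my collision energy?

Both spectra point to galactose on the 6-arm. Ions of equal mass can fragment differently depending on the cut that produced them. Her final cut removes the core, after which a 1→6 linkage loses 60, 90 and 120 Da in proportions near 5:3.5:1. Your final cut removes the 3-arm, after which the same linkage gives approximately 4:6:1.

Reading off the biggest peak would thus give two answers for one compound. Galactose on the 3-arm would make the 90 Da loss at least fivefold stronger than both of the others, and yours is far short of that.

Run the two programs back to back from the intact precursor and calculate the 90/60 intensity ratio for each. Values near 1.5 for yours and 0.7 for hers confirm the assignment, although a little of the other isomer could go unnoticed. Label every spectrum with its last cleavage from now on.

Retuning is unlikely to help, since the proportions vary little with collision energy. They have not been widely validated, though, so put a known isomer through both programs as well.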